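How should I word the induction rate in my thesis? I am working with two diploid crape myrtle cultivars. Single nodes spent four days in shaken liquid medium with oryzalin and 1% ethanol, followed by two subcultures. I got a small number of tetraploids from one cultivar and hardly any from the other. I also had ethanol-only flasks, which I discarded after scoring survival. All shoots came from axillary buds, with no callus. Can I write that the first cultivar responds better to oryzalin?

Not from these data. The missing measurement is the ploidy of the shoots you discarded. A few days of shaking in medium with solvent can be enough to give some tetraploids and mixoploids, and an axillary origin does not rule that out. Your first cultivar might simply double more often under that handling. Stress is a possible explanation, though it is untested, and background rates are too poorly known for you to borrow a correction.

If you cannot repeat the work, write that you obtained polyploids following treatment and could not determine how many were due to oryzalin. Do not say that it succeeded in one cultivar or failed in the other.

If you can repeat it, do this:

1. Give **each cultivar its own ethanol-only control**, run at the same time, with the same four days of shaking and two subcultures. Include several oryzalin doses.
2. Check shoots straight from both stocks, in case either is already mixoploid.
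3. Start as many nodes in each control as in each treatment. Aim for about 60 survivors, since zero polyploids out of n only puts the 95% ceiling at around 3/n.
4. **Run the controls through the flow cytometer too.** Take one shoot per living explant in all groups, and record tetraploids, mixoploids and octoploids in separate columns.
5. Work out tetraploids per node started and per node surviving. Within each cultivar, take treated minus control and give a confidence interval. Use Fisher's exact test for small counts, and compare deaths likewise.
6. See whether yield climbs with dose or levels off well above the control. Either is consistent with a real drug effect.

You could also pilot ten weeks on solid medium with 5 µM trifluralin, which needs no shaking and only about 0.04% solvent. That recipe may not transfer to your plants, so give it its own control.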